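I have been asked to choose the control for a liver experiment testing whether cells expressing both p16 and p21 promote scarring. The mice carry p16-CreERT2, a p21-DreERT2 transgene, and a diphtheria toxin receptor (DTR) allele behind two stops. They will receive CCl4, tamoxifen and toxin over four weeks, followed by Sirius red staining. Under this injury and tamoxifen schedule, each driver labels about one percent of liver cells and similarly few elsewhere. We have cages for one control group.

Most people would drop Dre and keep p16-CreERT2 plus DTR, since that matches the knock-in at a locus that matters for senescence. Is there any reason for me to do otherwise?

There would be if Dre covered an abundant lineage, as an albumin driver does. Nearly every hepatocyte would then depend on one stop, and slight read-through could let weeks of toxin cause scarring that a Dre-negative control would miss. I would then spend my only control on the broad driver plus DTR.

Unwanted killing is roughly population size × fraction recombined × probability of lethal leak. Here each driver reaches about one cell in a hundred, even during injury. Neither leaves a large population behind a single stop, so there is no lineage-wide exposure to match. The knock-in is the more important difference.

I will use the usual p16-CreERT2 plus DTR littermates, give both groups identical CCl4, tamoxifen and toxin, and compare collagen area. My methods will note that the Dre transgene is unmatched. I can set up the crosses today.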